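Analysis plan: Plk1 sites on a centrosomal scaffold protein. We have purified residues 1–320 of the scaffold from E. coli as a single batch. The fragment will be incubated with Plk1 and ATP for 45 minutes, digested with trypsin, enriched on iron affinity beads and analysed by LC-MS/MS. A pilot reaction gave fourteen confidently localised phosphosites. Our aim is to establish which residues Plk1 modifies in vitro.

Bacterially expressed substrates can give confident phosphosites without added kinase, and these appear only intermittently. They may make up about half of a list, although experience is mixed across laboratories, so we will measure our own background.

We will run four reactions with Plk1 and four with substrate and ATP alone. All will receive equal β-casein before identical digestion, enrichment, measurement and searching, with controls injected first. Replication matters because a site detected with probability p escapes n independent controls with probability (1 − p)^n, about 20% for p = 1/3 and n = 4.

We will count detections per site across all covering peptides. We will also extract peak areas in every run, including runs without an identification, normalise to β-casein and judge kinase-to-control ratios against replicate scatter.

Sites reproducibly present with Plk1 and absent from controls will be called kinase-dependent. Shared sites will remain possible targets until quantification confirms a rise, and unchanged sites will not be attributed. Control results will accompany every site, and poorly covered regions will be reported as unresolved.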